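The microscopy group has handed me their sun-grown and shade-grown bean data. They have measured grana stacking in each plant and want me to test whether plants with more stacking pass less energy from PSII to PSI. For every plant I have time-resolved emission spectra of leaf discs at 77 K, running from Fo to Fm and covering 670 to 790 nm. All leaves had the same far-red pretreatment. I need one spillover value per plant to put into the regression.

These spectra arise as the sum of two emitters: a PSI band with little variable fluorescence, and a highly variable PSII tail that stretches past it. Shade leaves may carry a different proportion of that tail. If I just divide Fv/Fm at the PSI peak by Fv/Fm at 690 nm, differences in direct PSII light could create or conceal a trend with stacking.

So I will first tabulate R = Fv/Fm over 730–780 nm and find its minimum separately for each growth condition. I expect roughly 750 nm, though that has not been widely tested.

For each plant, I will take its Fm spectrum and solve R(λ) = γ·R690 + (1 − γ)·RI, with γ = (a + bλ)/Fm(λ), for a, b and RI by least squares. Here γ is PSII's portion and RI is PSI's true Fv/Fm. I need the trough captured, RI beneath every R, and γ within zero to R/R690.

The regression gets S = (R/R690 − γ)/(1 − γ) at the minimum. Finally, I will vary γ from 0 to 0.20 independently in the two groups and see whether the slope survives.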